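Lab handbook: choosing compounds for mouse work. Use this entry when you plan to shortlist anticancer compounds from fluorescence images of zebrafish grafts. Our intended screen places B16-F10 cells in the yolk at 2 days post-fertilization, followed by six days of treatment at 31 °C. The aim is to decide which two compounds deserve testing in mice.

1. Pilot untreated yolk and perivitelline grafts at 31 °C, because results vary by lab and healthy lines can grow, stagnate or regress in yolk.
2. Image daily through day 6. B16 yolk grafts enlarge for three days and then shrink abruptly without treatment, so late shrinkage alone does not show that a compound works.
3. Calculate area × mean fluorescence, calibrated to cell number. Normalize to day 0 to allow for unequal injections.
4. For yolk screens extending past day 3, give a tolerated dose of dexamethasone, which prevents the drop. Include dexamethasone-only and vehicle-only groups, since the steroid might itself affect tumor survival.
5. Inspect each curve before summarizing it. Use peak/initial and final/peak if it peaks, to separate growth from persistence, and final/initial if it does not.
6. Screen in the perivitelline space if only that site supports expansion, because measuring growth inhibition requires growing controls. Advance the two tolerated compounds that most reduce growth relative to controls with the same site and steroid treatment.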